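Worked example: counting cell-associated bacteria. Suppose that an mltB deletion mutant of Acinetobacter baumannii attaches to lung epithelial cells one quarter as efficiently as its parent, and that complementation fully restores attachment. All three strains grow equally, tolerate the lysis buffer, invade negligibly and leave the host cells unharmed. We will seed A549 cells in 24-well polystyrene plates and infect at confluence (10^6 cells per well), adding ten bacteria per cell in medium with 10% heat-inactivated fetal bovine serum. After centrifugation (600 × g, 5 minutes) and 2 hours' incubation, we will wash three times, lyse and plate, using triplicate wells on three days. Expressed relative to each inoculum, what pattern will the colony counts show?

Imagine that we finish with the wrong ratio, although the inocula were right and the complement behaved perfectly. Where could that have happened? Unequal growth, killing during lysis, invasion and monolayer damage are all excluded by our premises. That leaves the question of what the bacteria were holding on to when we washed.

Acinetobacter sticks to polystyrene, and lysis could release bacteria from the plastic along with those on cells. Complementation wouldn't expose this, because restoring mltB could restore binding to both surfaces. So let's size it up. If both strains contributed a plastic background equal to 10% of the parent's cell-bound count, our ratio would move from 0.25 to 35/110, or about 0.32. To reach 0.5, that background would have to be half the parent's cell-bound count. If the mutant also bound plastic poorly, the ratio would shift even less.

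Is such a large background likely? Our monolayer is confluent and unharmed, so the spin deposits bacteria on cells, with very little floor exposed. The walls are coated with serum protein, receive few sedimenting bacteria and are washed three times. Plastic should therefore be a minor contribution.

We might also ask whether centrifugation hides the defect by forcing contact. It does equalise delivery, but bacteria must still hold on through the washes. With only ten added per cell, and only a fraction of those attaching, we are unlikely to saturate the surface and compress the difference.

We should therefore see the mutant at about one quarter of the parent's recovery, with the complemented strain back at the parental level. The absolute percentages aren't fixed by the information given, but if the parent returned 8% of its 10^7 CFU inoculum, we would expect roughly 2% for the mutant and 8% for the complement. That pattern would reflect the real difference in attachment to the cells.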